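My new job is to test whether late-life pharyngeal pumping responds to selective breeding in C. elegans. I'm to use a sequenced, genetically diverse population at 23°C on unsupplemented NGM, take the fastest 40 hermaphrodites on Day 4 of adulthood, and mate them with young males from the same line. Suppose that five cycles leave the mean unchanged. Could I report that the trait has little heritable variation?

An inbred starting stock would be everyone's first objection, but the sequencing answers that.

What bothers me is the age of the breeders. A response to selection depends on those who actually reproduce, and when age leaves only a handful doing so, drift can swamp it. My 40 will be almost out of self-sperm, and even with males I might get most offspring from a few mothers. I could then blame low heritability for a failure of recovery. So no, I couldn't report that without counting contributors.

Can I get more offspring? I would instinctively avoid FUdR, but a one-day pulse at the start of adulthood can improve on mating alone at Day 4. The reason is unknown and the evidence narrow, and my genotypes may respond differently.

I'll pilot treated and untreated worms, with and without males, recording viable progeny and the fraction breeding, and checking that pumping isn't shifted. If the gain holds, both selected and randomly chosen control lines will get 25 µM FUdR from 48 to 72 hours after egg preparation, then drug-free food, then Day 1 males after scoring at 144 hours.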